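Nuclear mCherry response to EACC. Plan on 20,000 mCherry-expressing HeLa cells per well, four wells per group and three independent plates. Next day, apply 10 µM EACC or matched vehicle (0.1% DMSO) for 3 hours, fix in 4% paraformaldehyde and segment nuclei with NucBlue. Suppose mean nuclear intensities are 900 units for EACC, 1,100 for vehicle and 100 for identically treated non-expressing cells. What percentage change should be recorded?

The non-expressing cells read 100 units, so that much of each measurement comes from autofluorescence, camera offset and other background. It must be subtracted before taking a ratio. These cells were treated identically, which makes them the appropriate blank. Using the raw values would give a decrease of 200/1,100, or about 18%, slightly understating the response because the denominator includes signal that is not mCherry.

The reference wells contain DMSO, which raises the question of whether the solvent has moved the baseline. At 0.1% for three hours, it is generally well tolerated by HeLa cells and is unlikely to alter the amount or distribution of a stable fluorescent protein appreciably. More decisively, the EACC wells contain the same concentration for the same time. Any solvent effect is shared by both groups and cannot explain the difference between them, so the vehicle is the correct baseline.

The corrected intensities are 900 − 100 = 800 units for EACC and 1,100 − 100 = 1,000 units for vehicle. The percentage change is (800 − 1,000)/1,000 × 100 = −20%. Because nuclei are outlined using NucBlue, the measured regions are defined independently of mCherry brightness, and dimmer nuclei remain in the analysis.

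For the final summary, average the four wells per group within each plate, subtract that plate's background and calculate its percentage change. Report the mean and spread of the three plate values, with n = 3, since wells and cells within a plate are subsamples.

Record a 20% decrease in background-corrected mean nuclear mCherry intensity after 3 hours of 10 µM EACC, relative to matched vehicle.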